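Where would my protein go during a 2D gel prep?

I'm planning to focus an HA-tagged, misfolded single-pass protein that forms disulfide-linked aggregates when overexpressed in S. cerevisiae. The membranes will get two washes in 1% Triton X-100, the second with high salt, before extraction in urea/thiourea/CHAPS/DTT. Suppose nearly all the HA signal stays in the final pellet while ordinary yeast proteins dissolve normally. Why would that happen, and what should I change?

The Triton washes would be responsible. They turn this kind of aggregate into a larger form that your extraction buffer no longer dissolves. Washes lacking detergent don't cause that growth, and aggregates from untreated membranes go almost wholly into solution. Ordinary yeast proteins remain extractable after Triton, so a good-looking stained gel tells you little about your target.

How Triton does it is unsettled. Anchors freed from the bilayer might stick to one another, or losing lipids and neighbouring proteins might let the misfolded portions pack together, but neither idea has been tested.

The fix is the same in both cases. Add 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT directly to freshly collected membranes. You need that DTT to undo the crosslinks. Spin (16,000 × g, 45 minutes, 20°C) and use the supernatant, accepting a busier background. If you can't do without a wash, make it 50 mM sodium phosphate pH 7.2 with 5 mM EDTA and 1 mM PMSF. Either way, cross both Triton steps off your protocol.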